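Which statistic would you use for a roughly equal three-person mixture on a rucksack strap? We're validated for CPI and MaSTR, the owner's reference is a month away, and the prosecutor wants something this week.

I'd use MaSTR, provided you have the suspect's reference and the template falls within your three-person validation. It models peak heights and dropout, and you can run it without the owner.

This week, compare the suspect plus two unknowns against three unknowns, all unrelated, using your validated settings and normal technical review. Report the Overall LR, which averages whole-profile LRs over the suspect's possible contributor positions, after confirming your version's definitions. The Simple LR, though labelled "sub-source", doesn't track position across loci, so it can greatly overstate support in an equal mixture and favour a non-contributor if you've overcounted.

Expect a more modest LR than for a clear major donor, because equal proportions make genotypes hard to separate. State that a supplementary report will follow, and warn the prosecutor that conditioning on the owner often strengthens a true contributor's LR but can also reduce or reverse the support.

A few circumstances would change that plan:

- If the owner can be swabbed sooner, ask the prosecutor to expedite it. Condition on them if the profile and circumstances support their presence.
- If the suspect and owner are related, use propositions that allow for that or wait, since shared alleles can inflate the LR.
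- If you have no suspect reference, report only that the mixture is suitable for comparison, assuming it is.

CPI is defensible only at loci where dropout is unlikely for all three contributors, which is uncommon on a handled strap. I'd reserve it for a strong profile when MaSTR is unavailable, and wouldn't issue it as a stopgap that leaves you explaining two different statistics in court.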